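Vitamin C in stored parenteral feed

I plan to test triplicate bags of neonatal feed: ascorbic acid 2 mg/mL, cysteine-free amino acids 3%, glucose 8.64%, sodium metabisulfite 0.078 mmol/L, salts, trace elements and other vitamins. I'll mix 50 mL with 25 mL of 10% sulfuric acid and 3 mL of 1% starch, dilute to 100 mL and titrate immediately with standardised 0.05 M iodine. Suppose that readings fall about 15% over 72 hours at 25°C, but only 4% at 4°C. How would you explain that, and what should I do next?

The fall most likely reflects ascorbate oxidation, which is catalysed by trace copper and iron and slowed by refrigeration.

Metabisulfite also reduces iodine, but there is too little to mask the loss. Your 50 mL sample contains about 0.57 mmol of ascorbate, requiring 11.4 mL of titrant. At two iodine molecules per metabisulfite, the preservative needs only about 0.16 mL, or 1.4% as much. Cysteine is absent, and glucose and the remaining amino acids react negligibly during a prompt titration in acid.

Next, titrate at 0, 24, 48 and 72 hours at both temperatures to establish when losses exceed your acceptance limit. Meanwhile, keep bags refrigerated and protected from light, with air expelled.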